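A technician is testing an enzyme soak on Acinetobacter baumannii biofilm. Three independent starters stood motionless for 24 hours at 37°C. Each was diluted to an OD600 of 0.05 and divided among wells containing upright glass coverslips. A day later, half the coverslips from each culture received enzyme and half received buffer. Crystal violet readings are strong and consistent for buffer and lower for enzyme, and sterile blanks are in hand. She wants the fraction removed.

The starters were grown without agitation, and each supplied both arms of the test. To see why this matters, write a buffer reading as C = B + kM, where B is the blank, M is biomass, and k is absorbance per unit biomass within the reader's linear range.

M depends on starter history even at a fixed OD. Shaken starters give much less biofilm on glass at 24 hours, which leaves less room to measure removal. If the arms had different starter histories, that difference could also pass for an enzyme effect. Neither problem arises here, so the ordinary calculation applies.

If the enzyme removes a fraction f, the treated reading is T = B + kM(1 − f). Subtracting the blank and dividing cancels the shared kM, giving:

f = 1 − (T − B)/(C − B).

She should calculate f for each independent culture and report the mean and spread of the three values, along with the starter conditions. No regrowth or correction is needed. The answer describes loss of stained biomass and does not establish killing.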